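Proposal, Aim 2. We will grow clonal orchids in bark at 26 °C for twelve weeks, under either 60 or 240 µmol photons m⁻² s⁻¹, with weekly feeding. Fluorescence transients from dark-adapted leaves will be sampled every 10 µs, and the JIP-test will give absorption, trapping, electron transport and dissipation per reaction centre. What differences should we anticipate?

Review. These fluxes come from a model that imposes one structure on both groups. When such a structure is wrong, the error surfaces in whatever is being estimated. Gas-sensor researchers risk this when they force a straight calibration line on an oxide that doesn't follow one, and then misassign its sensing mechanism.

The JIP-test treats photosystem II units as unconnected. Yet closed centres probably pass excitation to open neighbours, flattening the early rise from which trapping is calculated. Limited orchid evidence suggests more sharing in dim light. Expect your dim group's fluxes to look lower, then, even if they are really equal or higher.

Because growth light can shift connectivity enough to create or reverse a difference, please estimate the curvature C of every trace. Use fluorescence at 50, 100 and 300 µs, at 2 ms (FJ) and at the maximum (Fm):

W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
VJ = (FJ−F50)/(Fm−F50)
C = (WE−W)/[VJ×W×(1−WE)]

Multiply each trace's four fluxes by its own 1 + C. The aim should commit to testing both corrected and uncorrected values, and to calling any difference that vanishes or reverses model-dependent.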